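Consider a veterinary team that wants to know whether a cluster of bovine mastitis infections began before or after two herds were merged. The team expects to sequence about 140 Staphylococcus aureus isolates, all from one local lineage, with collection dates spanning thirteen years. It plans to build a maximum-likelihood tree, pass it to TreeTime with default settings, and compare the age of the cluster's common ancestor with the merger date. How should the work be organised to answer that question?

The comparison rests on a node date, which is estimated on a rooted tree, so settle the rooting first. By default, TreeTime chooses a root using root-to-tip regression. On simulated strict-clock trees from constant-size populations, it fails diagnostics roughly 20-40% of the time when it must do this, because it misplaces the root. BactDating, treedater and LSD fail about 5% of the time or less under the same conditions. Those rates should not be assumed for real herds, where the risk needs checking directly.

1. Build the tree with recombination accounted for, and attach the sampling dates.

2. Date it with BactDating, treedater or LSD, letting the tool find the root. Use the package whole, since its root search, dating algorithm and implementation all differ from TreeTime's.

3. Run posterior predictive and residual checks in DiagnoDating. Test residuals on posterior or pseudo-posterior trees, because point estimates can be falsely rejected. Both checks matter if the herds were sampled in different years. In simulations with subgroups sampled that way, even BactDating can date the root decades too recently, with only the residual check flagging it.

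4. Measure the effect of rooting. Run TreeTime twice with otherwise identical settings, once choosing its own root and once with the root from step 2 fixed. Compare root positions, diagnostics and the date of the cluster's ancestor. A misplaced root might barely move that date.

5. If only the regression root fails, rooting is the likely problem, and the alternative root is the first thing to try for keeping TreeTime. If both fail, the root could still be wrong, but also examine the clock model, recombination, population structure and temporal signal.

6. Compare the ancestor's date interval with the merger, remembering that passing the checks does not prove a date correct. Report "before" or "after" when the fits that pass agree and their intervals exclude the merger date. Otherwise, report the order as unresolved.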